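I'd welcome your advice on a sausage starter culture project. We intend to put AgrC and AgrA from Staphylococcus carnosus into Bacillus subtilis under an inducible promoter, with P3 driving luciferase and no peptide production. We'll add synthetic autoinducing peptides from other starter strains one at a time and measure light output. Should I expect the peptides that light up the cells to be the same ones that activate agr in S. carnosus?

Expect a shortlist, which could include inhibitors. With group-I receptors from S. aureus and S. epidermidis in B. subtilis, some native inhibitors activate when added alone, although most do not. That may not carry over to your receptor, so build in the check.

First, read uninduced cells, induced cells, and induced cells with the S. carnosus strain's own peptide. The ratio of the last two is your working range. It can be small: the S. aureus receiver at 1% xylose only about doubles its signal. If yours is cramped, start by trying less inducer, and retest any known inhibitors at the new level.

Next, run each candidate by itself and mixed with a fixed, clearly activating dose of the cognate peptide. Include a known inhibitor, if you have one, to show that competition is detectable. A candidate that gives light alone but dims the cognate response may be a partial agonist in your reporter, and single additions would have scored it simply as an activator.

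Finally, take the remaining activators into an S. carnosus reporter, and choose your starter combinations from those confirmed there.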